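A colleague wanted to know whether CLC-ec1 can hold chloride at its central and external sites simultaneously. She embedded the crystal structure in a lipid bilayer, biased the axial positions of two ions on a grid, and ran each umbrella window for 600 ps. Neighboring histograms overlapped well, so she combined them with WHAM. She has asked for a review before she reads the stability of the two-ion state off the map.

The map cannot answer her question yet. The backbone amide of F357 lines both sites, and its behavior depends on that residue's χ1 rotamer, although the ring never touches chloride. A torsion that rarely flips within 600 ps leaves each window with an accidental mixture of rotamers. This can erase a stable two-ion state while the histograms overlap perfectly. The crystal structure offers no protection, because the preferred rotamer changes with occupancy.

She should plot side-chain torsions by window for all site-lining residues. She should then compute the map twice, holding F357 χ1 near −160° throughout one set and near −70° throughout the other, just firmly enough to stop flips. Each set gets its own WHAM analysis and has its own unrelated energy zero.

Next, she should compute the χ1 free-energy profile with the sites empty, each filled alone, and both filled, starting from both rotamers to test convergence. If a rotamer stabilizes the ion pair, the pair should favor that rotamer. This check matters because the −70° state comes from limited simulation evidence.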